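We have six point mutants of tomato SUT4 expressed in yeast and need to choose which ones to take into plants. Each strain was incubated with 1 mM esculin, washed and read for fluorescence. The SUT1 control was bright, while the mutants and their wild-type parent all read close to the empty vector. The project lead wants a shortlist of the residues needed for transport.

Normally you would express each mutant's uptake as a fraction of wild type, but here that means dividing by noise. A functional, low-affinity SUT4 can sit at background in 1 mM esculin, however bright SUT1 is.

1. Establish a wild-type signal first. Try 8 mM esculin at pH 5, a working condition for potato SUT4, because more substrate keeps more transporters occupied.
2. Treat empty-vector cells identically, since background can climb too. Divide all readings by OD600 to allow for cell density.
3. Add 20 mM sucrose during uptake, with glucose and sorbitol in separate wells. Clearly stronger inhibition by sucrose supports specific transport, even if it is partial.
4. Once the parent passes, rerun the mutants and rank them by (mutant − vector)/(wild type − vector).
5. If the parent stays flat, hold the shortlist and try radiolabelled sucrose, because esculin may not report this protein's activity.

Results differ between laboratories, so confirm the separation in independent wild-type cultures before committing to plant work.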